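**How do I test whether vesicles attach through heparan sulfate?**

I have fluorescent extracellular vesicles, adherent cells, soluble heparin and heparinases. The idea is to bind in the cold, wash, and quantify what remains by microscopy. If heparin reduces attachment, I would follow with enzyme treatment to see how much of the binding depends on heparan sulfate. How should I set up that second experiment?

**Best answer:** A soluble competitor can block attachment even when its counterpart on the cell is not the receptor. Heparin therefore can't tell you which way digestion will move your signal. Vesicle preparations from uninfected Hs27 fibroblasts bind heparin, and it partly blocks their attachment to Hs27 cells at 4°C. Even so, digesting heparan sulfate (HS) off either partner gives around 2 to 2.5 times the binding.

Different labs get different results, and HS helps attachment in some systems, so establish the direction for your own material:

1. Prepare mock-treated and digested cells in paired repeats. For Hs27, use 1.2 milliunits/mL heparinase I plus 0.6 milliunits/mL heparinase III for an hour at 37°C.
2. Immunostain to verify that HS is gone.
3. Chill to 4°C and add equal vesicle doses. On Hs27, 5 × 10^10 vesicles/mL for an hour works.
4. Wash, fix and image everything at one gain, with the brightest condition below saturation.

Take most care over the last step. With untreated cells near maximum, an increase can be clipped and look deceptively small. Leave space for a several-fold change either way, and base your conclusion about HS on the digestion.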